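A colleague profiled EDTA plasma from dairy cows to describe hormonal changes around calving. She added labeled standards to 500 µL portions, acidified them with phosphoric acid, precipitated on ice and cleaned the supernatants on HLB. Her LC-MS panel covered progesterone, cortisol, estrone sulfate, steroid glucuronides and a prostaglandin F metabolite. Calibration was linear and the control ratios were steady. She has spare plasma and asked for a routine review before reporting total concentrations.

The main change I recommend is to replace acidification with proteinase K digestion. Hormones can be carried down with precipitating protein, and phosphoric acid can reduce the yield further. Breaking up the protein beforehand tends to recover more, probably because less analyte stays trapped. Her steady ratios cannot settle the matter, since losing analyte and standard together leaves a ratio unchanged.

She should mix a fresh 500 µL portion with standards for 5 minutes at 4 °C, then add 10 µL of 20 mg/mL proteinase K and 10 µL of 0.25 M CaCl2, with no acid. The tube needs 15 minutes of vigorous shaking at 37 °C. Constant chilling is unnecessary, though any parent prostaglandins added later would require stability testing.

Next come 250 µL of 0.1 M ZnSO4 and 500 µL of cold methanol. Working at 4 °C, she should shake for 10 minutes and centrifuge for another 10 at about 3,200 × g. Adding 450 µL of water to 750 µL of supernatant gives roughly 25% methanol, weak enough to load directly onto 20 mg of conditioned HLB. She should wash with water and then 5% acetonitrile, and elute with acetonitrile, using 1 mL each. MTBE would leave the conjugates behind, and a strong anion exchanger might not release the sulfates.

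This recommendation rests on limited evidence and needs confirming in cattle. She should prepare digested and undigested portions at three spike levels. Percent recovery is 100 times the raw area from spiking beforehand over the raw area from an equal spike afterwards, divided by the transferred fraction, about 0.59. Because spikes may not mimic native binding, she should also compare endogenous yields in pregnant and nonpregnant cows. A digestion time course showing a plateau, an enzyme blank and reference plasma complete the checks. If digestion raises the yields, she should rerun the herd's samples.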